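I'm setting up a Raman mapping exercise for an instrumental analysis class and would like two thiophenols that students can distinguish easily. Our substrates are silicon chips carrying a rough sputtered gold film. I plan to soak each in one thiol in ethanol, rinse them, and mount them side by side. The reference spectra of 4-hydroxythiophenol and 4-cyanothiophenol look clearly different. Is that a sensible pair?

Your gold is a film fixed to a chip, so there is no suspension to collapse. Hydroxythiophenol causes trouble in citrate gold colloids, where displacing citrate with an electron-donating thiophenol leaves too little charge to keep particles apart. That is when ranking reporters by Hammett constant matters.

On a film, you can simply choose by spectrum, and your pair is sensible. Soak and rinse as planned, record a reference from each chip, and map the nitrile band near 2225 cm⁻¹ alongside a band specific to the hydroxy compound.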